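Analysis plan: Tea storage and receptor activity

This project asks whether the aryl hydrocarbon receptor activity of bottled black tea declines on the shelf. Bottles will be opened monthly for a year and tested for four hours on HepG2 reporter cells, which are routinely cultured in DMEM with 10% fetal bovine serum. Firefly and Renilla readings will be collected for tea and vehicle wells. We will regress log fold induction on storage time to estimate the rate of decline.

Fit the trend only to exposures made on rinsed cells in phosphate-buffered saline or pure adult human serum. DMEM, however carefully shaded, can give hundreds of times the saline background, and erratic suppression by bovine serum could mimic or conceal a storage effect.

Each month, divide tea firefly/Renilla ratios by that day's mean water-matched vehicle ratio in the same fluid. Estimate separate slopes for saline and human serum, because samples can rank oppositely in them. Sensitivity to small differences is unestablished, so use independent repeat runs to judge what decline is detectable.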